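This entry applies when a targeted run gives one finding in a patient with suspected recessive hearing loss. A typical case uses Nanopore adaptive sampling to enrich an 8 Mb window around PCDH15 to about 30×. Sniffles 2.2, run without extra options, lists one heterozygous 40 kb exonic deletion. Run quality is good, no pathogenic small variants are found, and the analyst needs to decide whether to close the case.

The usual response is to accept the call list and report carrier status, but that list may omit a larger deletion on the second allele. Enrichment does not change how Sniffles treats deletions over 50 kb. It rejects those whose central depth exceeds about 0.66 of the flanks, and uneven coverage can lift a true 0.5 past that mark. Leave the genotype open while you work through these checks.

1. Bin and plot depth throughout the window. Using normal on-target sequence as the baseline, multiply each depth ratio by two to estimate copies.
2. Add `--long-del-coverage 1.5 --long-dup-coverage 1.1` and call again. Keep recovered deletions that have both reduced depth and junction reads.
3. Follow up sustained ratios near 1.5 or 2 as gains. Neither looser settings nor another aligner can be relied on to call them.
4. Establish phase for any two variants, using optical mapping if reads cannot connect them.

Conclude carrier status only with normal dosage in the remaining exons and no credible second call. These settings have had little testing, so validate them on a known deletion sequenced with your targets.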